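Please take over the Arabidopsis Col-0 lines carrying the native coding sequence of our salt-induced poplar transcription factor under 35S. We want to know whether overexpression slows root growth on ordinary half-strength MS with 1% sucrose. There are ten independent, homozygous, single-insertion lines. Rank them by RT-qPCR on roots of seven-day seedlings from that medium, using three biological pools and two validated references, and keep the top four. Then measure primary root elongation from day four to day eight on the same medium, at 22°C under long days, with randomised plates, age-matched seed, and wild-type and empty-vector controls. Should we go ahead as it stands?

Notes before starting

The first thing to settle is whether qPCR can sort these lines. Independent 35S insertions commonly differ tenfold or more in expression, which is over three cycles, while three decent pools should place each mean within about half a cycle. Fourth and fifth might swap, but that would hardly change the experiment. A few dozen roots per pool will give enough RNA, and the ranking uses the same organ, medium and roughly the same age as the growth assay.

The gene is salt-induced, so could plain medium leave it idle? That induction belongs to its poplar promoter, which 35S replaces. The protein might still need a stress signal, or an Arabidopsis microRNA might recognise the native sequence, but nothing here points to either. Besides, the question is whether overexpressing this sequence slows roots under ordinary conditions. A negative result would answer that without my adding salt or a tagged construct.

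Next I should check the measurement window. Col-0 on this medium grows very roughly 6 to 10 mm a day, so I expect around 30 mm of new root, with room to spare on a vertical square plate. A 15% slowdown would be 4 or 5 mm. With a similar spread between seedlings and about thirty per line, the standard error is near 1 mm, somewhat more with plate effects. That is detectable. Starting at day four also removes most of the influence of small germination delays, which age-matched seed already limits.

Could choosing the top four mislead me? Selection is on transcript level, independently of root length, so I am not picking the result in advance. One insertion might damage a growth gene, but several independent ones doing so is very unlikely, and the empty vector covers the marker and backbone.

I am confident the design answers what was asked. I will go ahead as written, ranking all ten lines and measuring elongation in the top four against both controls.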